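A few milliwatts of blue light, delivered to the brain just before and during a maze test, can erase a mouse's preference for an unfamiliar arm. This happens even in controls lacking the light-sensitive protein, possibly through distraction, leaving no preference for the real manipulation to abolish.

My other reading concerns DMSO and polyethylene glycol, used to dissolve anti-infective drugs. The mixture eases infection in mice by itself, so the drug has less left to cure. In both cases, the means of delivery does some of the treatment's work.

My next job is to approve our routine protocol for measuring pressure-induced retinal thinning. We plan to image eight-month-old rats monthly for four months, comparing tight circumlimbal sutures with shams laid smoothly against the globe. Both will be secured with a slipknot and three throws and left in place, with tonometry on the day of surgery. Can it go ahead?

My controls carry the delivery apparatus too, so any harm it does will cancel out of the comparison. For light or solvent, read nylon. Unlike those, it acts late: a smoothly fitting loop can cause sustained hypertension after three to five weeks, adult eyes included, seemingly by tightening. I would risk underestimating the thinning.

I'll amend the protocol to require very loose shams, with gaps showing above the conjunctiva after knotting. No gap size is established, so I'll photograph pilot eyes, follow them for at least five weeks, and copy those that stay normal. In the main experiment I'll take weekly pressures, requiring in advance that at least 80% of each sham's readings fall below 20 mmHg.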